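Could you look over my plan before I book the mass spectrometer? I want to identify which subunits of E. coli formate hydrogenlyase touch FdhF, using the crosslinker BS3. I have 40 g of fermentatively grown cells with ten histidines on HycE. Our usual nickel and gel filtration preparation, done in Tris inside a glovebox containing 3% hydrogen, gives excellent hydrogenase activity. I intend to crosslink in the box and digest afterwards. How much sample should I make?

Move the preparation into air before deciding on quantity. Purification under hydrogen leaves a very active complex with almost no FdhF, so BS3 would have little interface to capture. Air retains FdhF on some complexes.

1. Lyse 10–20 g of cells on the open bench in 20 mM HEPES pH 7.5, 200 mM NaCl and 1 mM DTT. Tris would consume BS3.
2. Extract the membranes with 0.5% LMNG, and use 0.005% thereafter.
3. Load and wash the nickel column with 50 mM imidazole, elute, and gel-filter without imidazole. Keep the earlier main species.
4. Confirm that FdhF remains in HEPES by checking co-elution of its 80 kDa band and identifying it by mass spectrometry. Let this yield set your scale.
5. Crosslink in air, looking for links to HycB and HycF.

Expect hydrogen uptake to fall roughly 20-fold. Describe the links as belonging to air-exposed enzyme, and be cautious near the [NiFe] site and membrane junction. The evidence comes from one laboratory, so keep some glovebox material for a gel comparison.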